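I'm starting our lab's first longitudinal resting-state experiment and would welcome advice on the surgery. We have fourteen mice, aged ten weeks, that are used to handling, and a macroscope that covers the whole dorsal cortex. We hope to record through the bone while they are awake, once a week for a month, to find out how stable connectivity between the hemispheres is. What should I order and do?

Order Norland NOA61, a UV lamp and coverslips about 10 mm wide and 0.15 mm thick. This adhesive stays fluid while you repair imperfections. Standard cyanoacrylate or methacrylate often sets with opaque patches that you cannot remove, each spoiling measurements on both sides.

Don't buy clearing reagents. You should expect no measurable improvement from EDTA, and urea/detergent windows commonly degrade within weeks, which could resemble unstable connectivity.

Fix the plate to clean, dry skull and give its glue ten minutes. Start with a small central bead of NOA61, set the glass on it, and fill the remaining space from the perimeter. Take your time under the dissecting scope until no bubbles remain. Protect the eyes, then harden it with 310–330 nm light. Two to five minutes is a starting point, but time a test drop and avoid overheating. Cap the glass before adding the surrounding cement.

Labs have had mixed outcomes, and some get months from Metabond. Follow your first few windows from surgery onward, scoring blocked area and visible vessels weekly, before committing all fourteen mice.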